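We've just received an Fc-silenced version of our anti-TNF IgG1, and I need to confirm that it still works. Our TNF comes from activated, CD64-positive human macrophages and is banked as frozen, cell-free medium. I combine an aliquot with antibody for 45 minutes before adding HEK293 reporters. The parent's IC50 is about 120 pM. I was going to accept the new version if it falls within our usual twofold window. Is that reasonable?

Yes, keep your usual window. I would expect something different if live macrophages were secreting TNF alongside the reporters. In that arrangement, silenced antibodies may lose roughly tenfold in potency, while CD64 anchoring appears to hold wild-type IgG1 near its soluble value. Your banked medium contains no macrophages, and antibody binds a fixed amount of TNF before the reporters arrive. Silencing the Fc should therefore make no difference.

Thaw one lot of medium and use it at your established, nonsaturating dilution. Put parent and variant on the same plate, each in ten threefold dilutions from 12 nM, and retain the 45-minute incubation. Add your normal unstimulated, antibody-free, and isotype controls.

Fit four-parameter curves and verify that slopes and plateaus are comparable. Across independent runs, take the geometric mean of the variant-to-parent IC50 ratio and accept 0.5-2. That means about 60-240 pM if the parent behaves as usual.

Treat a large loss as a possible problem with the preparation, and check concentration, aggregation, and TNF binding.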